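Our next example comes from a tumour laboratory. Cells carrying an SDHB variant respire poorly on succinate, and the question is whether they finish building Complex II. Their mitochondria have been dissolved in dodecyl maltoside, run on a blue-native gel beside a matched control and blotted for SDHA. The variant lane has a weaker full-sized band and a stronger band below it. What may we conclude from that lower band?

First ask whether the gel could have made it. With ATP synthase, Coomassie can knock F1 away from Fo, so we measure that enzyme's assembly by high-resolution clear-native PAGE. But this blot follows Complex II, and blue-native separation suits it.

Read it in the ordinary way. Using an unsaturated exposure, subtract background and divide the full-sized band by all the SDHA signal in its lane. If that fraction is consistently below the control's in independent preparations, you have evidence that the variant impairs Complex II assembly or stability.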